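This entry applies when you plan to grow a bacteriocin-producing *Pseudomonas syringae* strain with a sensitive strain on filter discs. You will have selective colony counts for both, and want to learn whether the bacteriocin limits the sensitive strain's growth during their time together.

1. Mix the target 1:1 with the producer and, separately, its bacteriocin deletion mutant, to isolate the bacteriocin's contribution.
2. Grow for 16 hours, then dry discs off the agar for 4 hours at 32.5% humidity, keeping undried controls. With DC3000 and lachrymans-8, undried cultures can miss suppression even after SOS induction. Other pairs need checking.
3. Incubate on fresh plates until hour 48, since suppression shows after regrowth.
4. Confirm similar producer and mutant recovery, then compare target counts within treatments, because drying itself kills.
5. Adopt drying and regrowth wherever suppression requires them.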